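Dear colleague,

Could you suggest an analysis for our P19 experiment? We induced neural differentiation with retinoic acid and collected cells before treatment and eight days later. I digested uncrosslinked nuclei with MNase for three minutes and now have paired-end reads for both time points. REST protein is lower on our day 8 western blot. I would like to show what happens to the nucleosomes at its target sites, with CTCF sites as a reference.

Dear colleague,

Your falling REST level makes size selection especially important. Sites bound by either factor can leave fragments nearly as long as a nucleosome's, so pooling 130–200 bp could show a vanishing "nucleosome" that was really the factor complex.

I would assign 162–188 bp to the linker-bearing nucleosomes on either side and follow 122–137 bp independently at the motif. Withhold 138–161 bp from the flanking profile, 147 bp included, as both populations may contribute there.

Experience varies between laboratories, so first graph length against motif distance in untreated cells. Raise the long window's lower edge if the central cluster reaches it. Provided the digests match, carry those settings over to day 8. Group the sites by their starting central signal and view both classes in each group, scaling each midpoint profile to its regional mean.

The REST arrays may persist while the centre fades, but neither observation settles binding, and nor does your blot. Please obtain REST and CTCF ChIP on both days before reporting loss. Before naming the central particle, add H3 ChIP following light and heavier digestion, since your CTCF reference sites may harbour fragile nucleosomes.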